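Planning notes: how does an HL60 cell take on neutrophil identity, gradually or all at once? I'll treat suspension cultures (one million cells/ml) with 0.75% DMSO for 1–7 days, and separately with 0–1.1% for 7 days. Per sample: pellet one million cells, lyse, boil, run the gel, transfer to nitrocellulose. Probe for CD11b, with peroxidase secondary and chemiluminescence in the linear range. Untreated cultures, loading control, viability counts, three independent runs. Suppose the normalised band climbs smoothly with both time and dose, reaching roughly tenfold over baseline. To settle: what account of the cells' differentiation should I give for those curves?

Each band sums CD11b over a million cells. Could that hide a switch? If every cell slowly rose tenfold, I would get a smooth curve. If each jumped tenfold at its own time or dose threshold, I would get the same curve. A band at 5.5 times baseline could mean that all cells are halfway there, or that half are fully on and half are still off.

Only cells switching nearly in unison would produce a step, and HL60 cultures differentiate asynchronously over days, so the ambiguity is real. Loading controls, linear detection and repeats only make the average more accurate.

I need CD11b flow cytometry on live cells across the same times and doses. One peak sliding upward would support gradual change, while two peaks exchanging cells would support a switch, at least for this marker.

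From the blots, I can report that average CD11b rises smoothly to about tenfold with DMSO time and dose. Whether an individual cell differentiates gradually or all at once remains undetermined.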